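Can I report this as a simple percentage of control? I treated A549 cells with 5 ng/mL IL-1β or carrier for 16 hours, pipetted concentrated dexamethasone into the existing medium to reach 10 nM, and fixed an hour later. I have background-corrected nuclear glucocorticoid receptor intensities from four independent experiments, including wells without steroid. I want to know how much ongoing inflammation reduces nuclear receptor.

Best answer: Yes. The time to worry is when steroid arrives in fresh medium without cytokine, because IL-1β appears to need both prior exposure and continued presence to lower nuclear receptor. Even an hour without it can hide the effect. You added dexamethasone to the existing medium, so the cytokine stayed throughout, which suits your question.

For each experiment, calculate 100 × nuclear intensity with IL-1β and steroid / nuclear intensity with steroid alone. Report the mean and confidence interval across the four experiments. Something near 70% is plausible, though your cells may differ.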